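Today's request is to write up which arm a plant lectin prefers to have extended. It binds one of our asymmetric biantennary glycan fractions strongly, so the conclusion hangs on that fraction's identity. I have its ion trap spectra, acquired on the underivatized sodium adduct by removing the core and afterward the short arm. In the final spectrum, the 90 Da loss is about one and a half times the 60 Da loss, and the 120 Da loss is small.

Ordinarily I would read the leading 90 Da loss as 1→3, but that ignores the ion's origin and could invert the lectin's preference. A 1→6 linkage normally gives 60, 90 and 120 Da losses near 5:3.5:1, yet gives about 4:6:1 when the 3-arm leaves last. My spectrum fits that without any mixture, and 1→3 would require 90 to exceed both others fivefold. Before writing "6-arm," I will rerun with the core removed last and look for 5:3.5:1. Support for these ratios is limited, so I will include a known standard.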